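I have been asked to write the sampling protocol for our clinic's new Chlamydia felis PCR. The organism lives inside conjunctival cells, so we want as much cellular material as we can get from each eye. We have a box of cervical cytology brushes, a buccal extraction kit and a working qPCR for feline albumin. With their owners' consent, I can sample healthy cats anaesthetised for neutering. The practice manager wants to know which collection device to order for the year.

My instinct is to keep the brushes, because stiff bristles should scrape off more epithelium. But a device has to touch the mucosa, detach cells, hold them and release them during extraction, and stiffness mainly helps with detachment. On healthy feline conjunctiva, I should expect a small, soft flocked swab to give about five times more host DNA, even under anaesthesia. Better fit and release are plausible reasons, though unproven. I will start with the swab and check it here.

Each cat will get both devices, with a coin toss deciding which eye gets which. For 80% power, I need about 8 × (SD/difference)² + 2 cats. Assuming an SD of two cycles for the paired differences, detecting one cycle takes 34. I will exclude inflamed eyes, since inflammatory cells add host DNA, and cats that test positive, so I need spare recruits.

Release is part of performance, so both devices must go through our intended workflow of dry storage at −20 °C and extraction into 50 µL. I will then run albumin, a single-copy gene, in duplicate with a standard curve. A tenfold dilution should add about 3.3 cycles for both devices, and a clearly smaller shift would suggest inhibition.

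For each cat, I will calculate ΔCt as mean brush Ct minus mean swab Ct, check the differences for normality and apply a paired t-test. Raw Ct ranges can overlap even when one device is consistently better. The swab-to-brush yield ratio is (1 + E) raised to the mean ΔCt, where efficiency E is 1 for perfect doubling.

The evidence for swabs covers few devices and one extraction method, so the bulk order can wait for this check. Even then, I will only have measured host DNA. Claiming better Chlamydia detection would require comparing the devices in infected cats.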